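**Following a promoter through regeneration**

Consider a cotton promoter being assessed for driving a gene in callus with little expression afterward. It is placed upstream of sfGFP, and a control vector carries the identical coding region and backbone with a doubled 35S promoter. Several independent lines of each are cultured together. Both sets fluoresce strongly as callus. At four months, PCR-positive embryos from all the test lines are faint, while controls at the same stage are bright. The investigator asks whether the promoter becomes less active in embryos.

Both constructs make the same fluorescent protein, and that protein is bright in the control embryos. This supports the ordinary interpretation that expression from the test promoter declines with differentiation.

Reporter identity complicates such comparisons when constructs encode different variants, or when the only variant used has never been checked beyond callus. G3GFP, for example, becomes pale in cotton somatic embryos under a promoter that keeps sfGFP and Clover bright. Here there is no difference in variant, and the controls establish that sfGFP is readily visible in the relevant tissue. A further comparison of reporters is unnecessary.

Proceed with a standard promoter analysis. Photograph callus and stage-matched embryos at constant, unsaturated settings, and subtract the background of corresponding empty-vector tissue. Average the measurements within each independent line, then express the test lines relative to the doubled 35S controls at each stage. Show the variation among lines, since insertion position influences expression. Reporter transcript measurements by RT-qPCR can confirm the decline. The promoter can then advance to testing in regenerated roots and leaves.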